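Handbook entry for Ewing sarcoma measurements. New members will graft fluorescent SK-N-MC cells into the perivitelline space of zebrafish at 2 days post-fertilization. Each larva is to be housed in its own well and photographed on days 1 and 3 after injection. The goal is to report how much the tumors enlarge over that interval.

The ordinary final/initial ratio is right here. Extra care is needed in yolk, where this sarcoma nearly disappears and where B16 melanoma at 31 °C rises for three days before a sharp loss that dexamethasone prevents. Yolk outcomes differ from one lab to another, so anyone using that site should check it against a second one with daily imaging. This protocol uses the perivitelline space, where SK-N-MC persists and expands over the chosen interval.

1. Confirm graft placement in the day 1 picture, so that only perivitelline tumors enter the analysis.
2. Use the same orientation and unsaturated exposure on both days, because changed settings would mimic changed burden.
3. Multiply projected tumor area by mean fluorescence, which captures both size and brightness, and apply the cell number calibration.
4. Divide each larva's day 3 value by its day 1 value to allow for different starting sizes.
5. Report those ratios, their spread and the number of larvae as growth from day 1 to day 3.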